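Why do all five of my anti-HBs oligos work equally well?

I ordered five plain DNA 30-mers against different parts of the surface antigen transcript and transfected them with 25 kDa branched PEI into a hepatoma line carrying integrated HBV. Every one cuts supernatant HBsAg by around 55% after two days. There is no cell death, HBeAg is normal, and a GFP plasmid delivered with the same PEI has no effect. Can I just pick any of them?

Possibly none works through its sequence. Short DNA bound to branched PEI can halve HBsAg output on its own, leaving HBeAg and survival intact. Plasmid complexes don't do this, and neither does either ingredient separately.

Order an irrelevant, unmodified, single-stranded 30-mer and transfect it at an identical dose and PEI ratio. Score each candidate as 1 − (candidate signal / irrelevant-oligo signal). If that control also drops 55%, your specific knockdown is zero. Keep only candidates that beat it, lower the target RNA and still work in a different transfection reagent.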